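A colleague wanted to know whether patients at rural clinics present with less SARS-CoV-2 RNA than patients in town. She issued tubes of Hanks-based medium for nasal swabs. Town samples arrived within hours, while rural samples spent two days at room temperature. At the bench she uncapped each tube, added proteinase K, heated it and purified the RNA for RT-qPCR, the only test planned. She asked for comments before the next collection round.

Nasal RNases had longer to attack the rural samples, so transport could masquerade as lower viral load. Adding protease afterwards restores nothing. Next round, supply every clinic with tubes already holding 1 mL of 0.4 mg/mL proteinase K in nuclease-free water. These keep for about two weeks unrefrigerated. Within three days of swabbing, heat them still capped at 37°C and then 75°C, for 30 minutes each, and extract. Supporting evidence is limited, so validate inactivation and check recovery with paired patient swabs before comparing clinics.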